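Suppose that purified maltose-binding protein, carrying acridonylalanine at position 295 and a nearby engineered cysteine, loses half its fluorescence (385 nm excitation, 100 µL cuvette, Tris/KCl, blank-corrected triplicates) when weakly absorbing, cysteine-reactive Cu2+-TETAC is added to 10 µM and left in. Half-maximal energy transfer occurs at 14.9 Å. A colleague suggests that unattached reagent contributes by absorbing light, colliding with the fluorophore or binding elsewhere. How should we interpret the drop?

Your signal could be lost on the way into the cuvette, during the excited state or on the way out, so take those in turn. Copper complexes of this kind absorb at roughly a few hundred per molar per centimetre at most in the visible. At 10 µM, that gives an absorbance of a few thousandths over 1 cm, whereas halving the signal needs about 0.3. The pyridinethione released on labelling absorbs mainly near 343 nm and should add little at 385 nm.

Once excited, acridonylalanine lives for roughly 15 ns. Even diffusion-limited collisions, at about 10^10 per molar per second, would quench only around 0.15% at this concentration. Halving the fluorescence that way would take several millimolar reagent.

Binding elsewhere would require a site with micromolar affinity close to the fluorophore. Maltose-binding protein has no native cysteines, and the macrocycle holds copper tightly, leaving little to reach surface histidines. Such a site is unlikely, whereas the engineered cysteine places copper nearby by design. Any protein left unlabelled would stay bright, reducing the drop.

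I would read the drop as energy transfer to copper attached at the cysteine, with a negligible contribution from free reagent, so there is no need to wash it out. With essentially complete labelling, an efficiency of 0.5 gives an effective distance of about 14.9 Å. If your colleague wants a direct demonstration, the same addition to cysteine-free protein should leave its fluorescence almost unchanged after allowing for dilution.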